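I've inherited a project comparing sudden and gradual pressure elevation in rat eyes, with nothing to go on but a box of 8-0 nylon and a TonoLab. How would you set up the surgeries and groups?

I'd use a circumlimbal suture for both arms and the shams, varying only the tension. A tight loop gives an immediate spike followed by moderate hypertension, a snug loop can raise pressure gradually over several weeks, and a very loose one serves as the sham. You'll also need an operating microscope, microsurgical instruments and approval covering all three procedures.

1. Train the rats to awake TonoLab readings for a week, then collect three baselines at a fixed time of day. Match strain, age and sex.
2. Under isoflurane with topical anaesthetic and systemic analgesia, thread the nylon around one eye about 1.5 mm behind the limbus, using five or six subconjunctival passes and avoiding the large episcleral veins. Tie with a slipknot and three simple throws, and finish with antibiotic ointment.
3. For the sudden group, tighten to roughly 45 to 55 mmHg, since higher spikes risk ischaemia, loosening if the fundus blanches. Pressure should fall substantially within a day.
4. For the gradual group, tie the loop flush without indenting the eye, so one arm of a forceps slips easily underneath, and confirm that pressure remains near baseline. Look for a rise around weeks three to five, though a third or more may not respond.
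5. For shams, leave visible gaps between loop and conjunctiva, or make the same passes and remove the thread. Loops that lie flat could become a second gradual group, and even loose ones sometimes raise pressure.
6. Measure immediately, at one hour, daily for three days, then twice weekly for about 12 weeks. Set inclusion rules beforehand, such as at least 80% of readings below 20 mmHg for shams, and 80% at 20 or above from week five for gradual eyes. Ulcers, bleeding or persistently extreme pressure need veterinary review.

Pilot four or five rats per arm, then size the study from their variability and response rate, provisionally 12 usable rats per group. Use masked RBPMS ganglion cell counts and optic nerve axon counts as endpoints.

The main trap is that the sudden group accumulates more exposure by any given date. Time collection from the onset of elevation, with matched shams, and compare damage against cumulative pressure above baseline.

If "sudden" turns out to mean one brief insult, anterior chamber cannulation at about 50 to 60 mmHg gives you better control of height and duration.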